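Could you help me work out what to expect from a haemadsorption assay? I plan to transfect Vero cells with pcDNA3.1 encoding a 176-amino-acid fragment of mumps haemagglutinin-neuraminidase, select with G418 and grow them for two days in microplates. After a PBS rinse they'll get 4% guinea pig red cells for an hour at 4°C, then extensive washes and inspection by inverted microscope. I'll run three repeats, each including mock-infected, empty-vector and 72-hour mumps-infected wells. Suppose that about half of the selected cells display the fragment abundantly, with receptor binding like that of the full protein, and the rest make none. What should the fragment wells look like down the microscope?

You should see a patchwork, with roughly half of the Vero cells carrying rosettes or dense coats of red cells and the rest essentially bare. Positive cells will often sit in small groups, because daughters stay near each other during the two days of growth.

The displayed fragment binds sialic acid on the guinea pig red cells, and abundant expression gives each one many attachment points, enough to withstand washing. At 4°C, any neuraminidase activity is too slow to release them appreciably.

Could ordinary stickiness give the same picture? It would have to hold clusters on half the cells through extensive washes, whereas uninfected Vero cells normally retain only scattered strays. Your mock and empty-vector wells share the same cells and washes, so they would reveal such background, and I expect them to be nearly clear.

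The mumps-infected wells should show heavy adsorption, probably including over syncytia. The fragment wells should be clearly positive in all three repeats, with an unfused monolayer because they lack the viral fusion protein.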